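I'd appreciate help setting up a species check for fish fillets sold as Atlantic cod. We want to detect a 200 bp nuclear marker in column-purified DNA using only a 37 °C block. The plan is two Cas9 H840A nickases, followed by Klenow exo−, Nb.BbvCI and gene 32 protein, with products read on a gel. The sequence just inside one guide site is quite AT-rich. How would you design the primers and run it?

Spend your effort on the bases that extend past each Cas9-exposed flap into the marker. With human and soybean DNA, this reaction needs a stable 3′ overhang on both primers to amplify exponentially, and I would design for cod on the same basis. A flap-matching primer can have an excellent overall Tm and still fail.

1. Lay out each primer from 5′ to 3′ as a tail with the Nb.BbvCI site, a flap-binding segment and an overhang matching the adjoining interior sequence.
2. Predict the Tm of the overhang with everything else left out, and lengthen it until it passes 50 °C. Around 15–25 bases is an estimate. Your AT-rich side will need more bases than a GC-rich one would, so let the calculation set the length.
3. Give the DNA 15 minutes with guide-loaded Cas9.
4. Amplify for 90 minutes at 37 °C, with each primer at 50 nM and gene 32 protein at 8 µM.
5. Run no-Cas9 and no-template reactions beside the samples, and call the marker present when the expected band appears in the sample and in neither control.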